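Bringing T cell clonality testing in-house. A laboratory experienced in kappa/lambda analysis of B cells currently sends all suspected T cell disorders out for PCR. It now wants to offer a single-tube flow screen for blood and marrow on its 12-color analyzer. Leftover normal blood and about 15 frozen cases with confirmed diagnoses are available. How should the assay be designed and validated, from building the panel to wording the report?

Build the screen around TRBC1 and TRBC2, interpreted within subsets much like kappa/lambda. TRBC1 alone can give spurious dim subsets.

1. Combine both with CD45, CD2, CD3, CD4, CD5, CD7, CD8, CD26, CD56 and TCRγδ. Titrate together, since CD3 antibodies can interfere.
2. Establish ranges on at least 20 normal bloods, starting with over 85% expression of either TRBC as restriction. Some TRBC2 antibodies, including SAM.2, can undercount. Performance varies between laboratories, so require two distinct clusters with few double-negative αβ cells.
3. Test the 15 cases blind, then fresh, reactive and marrow specimens alongside send-out PCR.
4. Document precision, specimen stability and detection limit by dilution.
5. Report phenotype, size and sensitivity, adding: "A TRBC-restricted population supports clonality but is not alone diagnostic of neoplasia." Describe small incidental clones as of uncertain significance, and negatives as "no restricted population detected."

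Retain PCR for γδ, surface CD3-negative, TRBC double-negative and equivocal populations, or strong suspicion despite a negative screen.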